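Smoothing a brain scan is supposed to reduce noise by averaging neighbouring points. Confine it within anatomical boundaries, and it averages fewer. If your accuracy score penalises blur, that version can win just by doing less, while anatomy takes the credit. So a contest can be settled by a trait you never meant to judge.

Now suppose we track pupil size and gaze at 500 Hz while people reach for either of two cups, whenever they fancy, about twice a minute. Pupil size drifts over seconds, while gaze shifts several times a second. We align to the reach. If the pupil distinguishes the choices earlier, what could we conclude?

Again, our contestants differ in something the score rewards. There it was lighter averaging, and here it is longer memory. Whatever state a sluggish pupil has at the reach, it had much the same state earlier. You should suspect that before announcing a window on unconscious intention.

Lining trials up on a voluntary act can build a long rise in accuracy from a signal that foretells nothing. The lead then measures relaxation time. So cut your windows by the clock, using only past data, and predict what comes next in held-out blocks. And test any aligned curve against simulated signals with matching dynamics and randomly gated reaches, because shuffling labels won't give you that null.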